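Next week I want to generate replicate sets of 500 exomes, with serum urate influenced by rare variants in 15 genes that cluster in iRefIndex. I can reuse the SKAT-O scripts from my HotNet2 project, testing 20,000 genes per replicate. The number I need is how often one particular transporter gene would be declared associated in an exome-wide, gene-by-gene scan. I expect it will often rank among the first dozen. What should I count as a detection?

I'll fix the exome-wide significance threshold first: 0.05 divided by 20,000 tests, or 2.5 × 10⁻⁶. A replicate counts as a detection only when the transporter's p-value falls below it.

These data do resemble the ones for which I'd loosen a cutoff. When weak rare-variant scores are being chosen to receive heat in HotNet2, insisting on significance loses causal genes or leaves too few for the software. There I would accept a false discovery rate under 0.5 and take no fewer than 20 genes. But my question here is how often a single gene would be declared associated, and that declaration calls for strict correction. Counting every top-20 appearance would credit the scan with discoveries that nobody could claim.

So a replicate in which the transporter ranks sixth but misses the threshold is a miss. I'll divide the number of detections by the number of replicates, attach a binomial confidence interval, and report that as the power at the usual Bonferroni threshold.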